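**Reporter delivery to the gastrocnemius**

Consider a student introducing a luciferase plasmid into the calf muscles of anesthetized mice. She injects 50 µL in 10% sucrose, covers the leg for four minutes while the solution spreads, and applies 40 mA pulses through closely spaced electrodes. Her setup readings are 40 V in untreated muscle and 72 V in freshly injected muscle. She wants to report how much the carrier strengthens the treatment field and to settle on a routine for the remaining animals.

Reporting a 1.8-fold stronger field would credit the treatment with a condition that had largely vanished before it began. The ratio 72/40 describes freshly injected muscle only.

At constant current, voltage and field vary inversely with conductance. Sucrose lowers conductance because it is nonionic, but even a large bolus does so briefly, probably because ions enter and the liquid disperses. About two fifths of the reduction is lost in the first minute. None remains at five minutes, when conductance may even be above its starting value. Expect a one-minute pause to cost about half the expression, although the result will still far exceed injection alone.

The essential change is to remove the spreading period.

1. Determine baseline conductance, G = I/V, using the treatment electrodes and settings. Here, 40 mA divided by 40 V gives 1.0 mS.
2. Have the stimulator ready to fire before injection, with roughly double the baseline voltage available, here 80 V.
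3. Minimize repositioning, preferably by fixing the electrodes to the needle.
4. Inject, center the electrodes in the fluid and pulse immediately. Note the interval and reproduce it in every animal.
5. Obtain G_pulse from the current and voltage actually delivered, and report G_baseline/G_pulse as the relative field. A ratio of one or less means that no gain should be claimed, and calls for a check of timing, placement and leakage.
6. On new equipment, measure conductance and expression after waits of zero, one and five minutes, each in a separate muscle. Where a wait cannot be avoided, select the current from the conductance at that time.

Saline cannot stand in for the baseline, since it raises conductance and weakens the field. The calculated ratio is also approximate, because electrode interfaces contribute to the readings. Evidence for the recovery rate is limited, and weaker still for the overshoot. Tissue, perfusion, volume and geometry may all alter the timing.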